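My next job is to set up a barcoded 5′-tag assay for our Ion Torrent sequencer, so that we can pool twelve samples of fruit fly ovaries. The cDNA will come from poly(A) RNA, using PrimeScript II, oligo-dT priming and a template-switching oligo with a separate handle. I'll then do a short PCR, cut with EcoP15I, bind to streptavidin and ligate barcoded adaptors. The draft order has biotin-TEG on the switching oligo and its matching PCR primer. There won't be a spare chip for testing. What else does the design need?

The barcodes and platform adaptors come in late, so the early chemistry is the same as in any library of this kind. That means I should expect byproducts containing oligo-dT primer sequence if I leave that primer unmodified, as the draft does. Adding 5′ biotin-TEG to it suppresses them. The reason hasn't been pinned down, so I'll keep the group present through both reverse transcription and the first PCR.

I'll use 1.2 µM each of the modified oligo-dT primer and switching oligo for the cDNA synthesis. For the three-cycle PCR, I'll use 0.3 µM each of that same oligo-dT primer and the biotin-TEG handle primer.

It feels odd to biotinylate the end I don't want, since poly(A)-end fragments can then stick to the beads. However, I can select the 5′ ends in the twelve-cycle PCR, by priming from the ligated adaptor and the switching oligo's handle. I'll calculate the gel band from my own barcoded adaptors plus the tag. Today I'll add 5′ biotin-TEG to the oligo-dT line and send the order.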